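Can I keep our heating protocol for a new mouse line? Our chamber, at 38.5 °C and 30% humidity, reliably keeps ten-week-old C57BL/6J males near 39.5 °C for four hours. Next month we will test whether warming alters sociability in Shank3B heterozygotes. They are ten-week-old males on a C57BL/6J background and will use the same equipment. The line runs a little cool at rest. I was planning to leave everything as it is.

Yes, keep 38.5 °C.

Settings become unreliable when you move to a different strain, because strains differ in how far their bodies settle above the surrounding air. C58/J is the cautionary example. It maintains 39.5 °C with the chamber about five degrees below yours, and your setting would take it over 40 °C. With an unfamiliar strain, you would start several degrees low and work up.

Your mutants, however, share the background for which your protocol was established, and Shank3B heterozygotes on B6 take the ordinary B6 setting. Sex, age, humidity and chamber also match. Their cooler baseline is no reason to adjust anything, since resting temperature does not predict the response to heating.

Run your normal session, with temperature checks at least every twenty minutes once stable and your usual welfare limits. Give heated mice and controls 0.5 ml of saline at zero, two and four hours. Cool the chamber gradually, and test sociability after temperatures have returned to baseline and the burst of grooming has ended.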